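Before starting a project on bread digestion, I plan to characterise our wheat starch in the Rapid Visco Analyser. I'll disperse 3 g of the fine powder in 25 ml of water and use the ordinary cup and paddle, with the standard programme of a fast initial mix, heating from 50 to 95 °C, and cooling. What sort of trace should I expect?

Whenever solids are stirred in a smooth cup, I ask whether they will mix or travel as one body. Chewed bread can circulate on the paddle, probably because it has nothing fixed to break on, and needs wall baffles for a representative reading. That behaviour depends on the solids entering as a cohesive mass in thin liquid.

Yours enter as a dispersed powder and thicken into a continuous paste. This is the routine pasting test for which the cup and paddle were designed, so run it as planned.

Expect a low, flat start, then a steep rise to a peak as the granules swell. Viscosity should fall during the hot hold as they are disrupted, and climb again on cooling. Read peak, trough and final viscosity as usual.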